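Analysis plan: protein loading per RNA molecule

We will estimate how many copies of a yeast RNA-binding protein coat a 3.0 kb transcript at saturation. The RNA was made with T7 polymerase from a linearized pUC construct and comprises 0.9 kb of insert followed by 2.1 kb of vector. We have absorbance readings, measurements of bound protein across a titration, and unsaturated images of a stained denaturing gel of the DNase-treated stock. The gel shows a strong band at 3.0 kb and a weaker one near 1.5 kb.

Gel stain reports mass, so a weak band of short RNA can hold as many molecules as a strong band of long RNA. That matters here because a transcribed pUC origin can stop roughly half of T7 polymerases. Converting absorbance to molarity using 3.0 kb would then misdescribe the stock.

1. We will map the origin from the transcription start. If it spans the 1.5 kb position, it is the likely cause, although the exact stopping site is not established.
2. We will divide each background-corrected intensity by its length, giving S for short and F for full-length RNA, and calculate p = S/(S + F). A half-length band at half the intensity would mean p = 0.5, with only two thirds of the mass being full length.
3. Because both RNAs may bind protein, existing estimates will remain provisional. We will enlarge the insert until all 3.0 kb fits before the origin, retain one T7 promoter, and cut ahead of the origin. If the present sequence is essential, we will gel-purify it instead.
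4. Once a denaturing gel confirms one species, we will repeat the titration and report moles of bound protein per mole of RNA.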